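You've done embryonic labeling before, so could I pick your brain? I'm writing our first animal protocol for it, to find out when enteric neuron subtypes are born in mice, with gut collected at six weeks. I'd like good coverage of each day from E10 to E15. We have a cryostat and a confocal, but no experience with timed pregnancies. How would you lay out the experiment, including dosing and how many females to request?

I'd assign each dam one 24-hour window, starting from E10.5 to E15.5, and give four intraperitoneal EdU injections of 15 mg/kg, 6 hours apart. Avoid 4-hour spacing, which can cost nearly every pup at E11.5 to E12.5.

Aim for three litters per age, since the litter is your replicate. Request about 40 CD-1 females, covering 18 litters, pilots and failed pregnancies. Call noon on plug day E0.5, and confirm a gain of about 2 g or more before dosing.

This schedule is for E11.5 cortex and tolerance seems to vary by day, so pilot every window, checking stillbirths, nursing and six-week gut signal against a single pulse. Write in fallbacks: single 10 to 20 mg/kg pulses in separate half-day groups, each sampling only a few hours, or one BrdU pulse at 50 mg/kg.

Myenteric wholemounts are easier to count than cryosections. Stain for HuC/D plus subtype markers, and score only brightly labeled nuclei as born in that window.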